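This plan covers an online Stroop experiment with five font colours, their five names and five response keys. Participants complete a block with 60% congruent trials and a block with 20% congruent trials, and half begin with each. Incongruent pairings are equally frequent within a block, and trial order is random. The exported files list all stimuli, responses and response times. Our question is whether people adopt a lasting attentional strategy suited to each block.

The essential step is to record whether each word's most recent response is the one required now. Words retrieve that response even after several intervening trials, so adjusting only for the previous trial can leave a memory effect that resembles a strategy. In our design, matches should occur on 60% of congruent and 10% of incongruent trials in the mostly congruent block, but on 20% of both in the other.

1. Using the complete files, we will find each word's latest earlier occurrence within participant and block, regardless of colour or distance. We will code `match` as +0.5 if the response given there is currently required and −0.5 otherwise.
2. We will code congruency as ±0.5 for that occurrence (`last_cong`), the preceding trial (`prev_cong`) and the present trial (`cong`).
3. We will exclude each word's first appearance per block, and any trial where the present, preceding or last-occurrence response was wrong.
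4. We will test whether block position moderates the congruency-by-block interaction. If so, we will analyse first blocks separately to avoid carryover.
5. We will fit a multilevel response time model with `cong * block_type`. Holding the trials fixed, we will separately add `cong * prev_cong`, `match` and `cong * last_cong`, tabulating the interaction and its confidence interval each time.
6. We will fit `match` together with `cong * last_cong`, which represents retrieved control states, then remove each and compare fit. Either alone may absorb the effect, and they cannot be fully separated because two congruent occurrences of a word always share a response.

Support for the retrieval explanation is limited and varies across laboratories. We will therefore check whether adding `match` lowers the interaction by about half the matching benefit, as our probabilities predict.

If the interaction vanishes, we will conclude that retrieval of the latest episode suffices here, without ruling out control in designs with unbiased diagnostic items. If it persists, we will report that our design cannot distinguish control from contingency learning.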